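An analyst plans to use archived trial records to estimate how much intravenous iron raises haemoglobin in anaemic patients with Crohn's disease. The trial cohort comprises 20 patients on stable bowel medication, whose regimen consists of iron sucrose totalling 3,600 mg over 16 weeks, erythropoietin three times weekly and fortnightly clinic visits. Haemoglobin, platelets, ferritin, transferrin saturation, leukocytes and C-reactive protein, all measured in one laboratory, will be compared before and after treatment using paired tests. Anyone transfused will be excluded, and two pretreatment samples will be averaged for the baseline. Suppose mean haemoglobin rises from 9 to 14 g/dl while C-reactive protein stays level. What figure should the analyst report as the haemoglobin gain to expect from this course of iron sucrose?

Let's write down what happened between the two measurements. Haemoglobin rose by 5 g/dl, and every patient received both iron sucrose and erythropoietin. Iron supplies material for haemoglobin, while erythropoietin drives production of the cells that use it. A paired test tells us that haemoglobin changed, but cannot divide the change between two treatments that always came together.

Could erythropoietin's contribution be small enough to ignore? We would need these patients to be limited almost entirely by iron. Many with Crohn's disease are iron deficient, so iron may well explain much of the rise, but inflammation also blunts erythropoietin production and the marrow's response. Sixteen weeks of dosing could plausibly add, as a rough estimate, one or more g/dl. Ferritin and transferrin saturation cannot separate the effects, because erythropoietin itself increases iron use. It may also shift platelet counts, so we couldn't credit those changes to iron alone either, though that has no bearing on the haemoglobin figure.

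We might also wonder whether patients improved anyway. Stable medication and level C-reactive protein argue against remission, and averaging two baselines reduces regression to the mean. Neither is likely to explain much of 5 g/dl. Excluding transfused patients removes donor blood from the result, but may flatter the mean if several poor responders drop out.

So we cannot report a gain for iron sucrose alone from these records. We can report a mean rise of 5 g/dl over 16 weeks on iron sucrose plus erythropoietin in untransfused patients, with its confidence interval and the number excluded. Iron alone would probably give less, by an amount this cohort cannot reveal. To estimate its gain, we need patients given the same iron course without erythropoietin, so the analyst should check whether the trial had an iron-plus-placebo arm.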